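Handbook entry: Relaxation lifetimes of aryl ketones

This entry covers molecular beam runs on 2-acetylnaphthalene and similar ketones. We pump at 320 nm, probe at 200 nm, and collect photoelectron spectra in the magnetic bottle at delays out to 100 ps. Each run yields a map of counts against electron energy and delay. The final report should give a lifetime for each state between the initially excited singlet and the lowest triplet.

A quick global fit can make the lowest triplet appear to form too early, because it omits any intermediate the probe cannot ionize, however long that state lives.

1. Calculate the dominant configuration of every singlet and, separately, every triplet. Mark triplets with no low-lying singlet counterpart, since seeing the singlets does not show that these are detectable.

2. Remove the excited electron from each configuration to find its correlated cation state. Ionization tends to preserve the existing hole, so a deep hole leads to a highly excited cation.

3. Estimate the electron kinetic energy as eKE ≈ 6.2 eV − [E(correlated cation) − E(excited state)], with both energies at the excited state's geometry. This is the decisive check, because a negative or marginal value signals a possible blind spot even when the cation ground state is accessible.

4. For flagged states, arrange an extreme-ultraviolet probe and inspect high binding energies. Closer delay points cannot open a closed channel.

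5. Record broadband transient absorption in an alkane with the same 320 nm pump, ideally before beam time, because it needs no ionization. Use magic-angle polarization, solvent subtraction and chirp correction to remove rotational and instrumental contributions. Cover the first several picoseconds densely in both experiments.

6. Fit spectral regions separately to sequential kinetics convolved with the instrument response. Matching decay and rise times support population transfer, and calculated excited-state absorptions help identify the product.

7. Compare constants between techniques. An intermediate that accumulates cannot be emptying too quickly to see. Vibrational cooling can imitate this, so try another solvent and seek gas-phase confirmation.

Label solution lifetimes as such, since gas-phase values can differ by an order of magnitude. Treat a deep-hole assignment as an inference until ionization calculations or a higher-energy probe test it. If all correlated cations are easily reached, consider rapid decay or overlapping bands.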